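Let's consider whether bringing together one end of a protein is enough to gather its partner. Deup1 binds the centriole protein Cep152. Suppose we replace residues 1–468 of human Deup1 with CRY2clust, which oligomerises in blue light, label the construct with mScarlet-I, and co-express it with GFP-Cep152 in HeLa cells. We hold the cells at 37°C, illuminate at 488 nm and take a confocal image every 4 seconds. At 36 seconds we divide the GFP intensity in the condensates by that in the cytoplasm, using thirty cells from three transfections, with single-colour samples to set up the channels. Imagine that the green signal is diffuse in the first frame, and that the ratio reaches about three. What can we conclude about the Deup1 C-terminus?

I picture myself as a GFP-Cep152 molecule, drifting through warm cytoplasm. The first 488 nm scan both images me and activates CRY2clust. Within seconds, clusters form nearby, each displaying many Deup1 C-termini. CRY2 takes minutes to relax, so the four-second gaps leave them assembled. At 36 seconds I've had time to diffuse in and bind, while the cell has had little time to mount a stress response or make more protein. My diffuse start argues against pre-existing aggregates.

Could I be sticking to CRY2clust, or be held through my GFP? Neither has an expected affinity for the other, and mScarlet-I is a monomeric protein unlikely to pair with GFP. Merely wandering into a cluster would give a ratio near one, or lower if I'm excluded for my size. Reaching three across cells would require substantial, rapid, accidental binding, which is much less likely than binding to a piece of my known partner. CRY2clust-mScarlet-I without Deup1, and GFP in place of GFP-Cep152, would confirm that.

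Could I only appear to be there because concentrated mScarlet-I leaks into the green channel? The leak would need to supply about twice the cytoplasmic green signal, which the single-colour samples would readily reveal, given comparably bright clusters.

I conclude that the Deup1 region after residue 468, when artificially clustered, is sufficient to recruit Cep152 in HeLa cells, enriching it about threefold within 36 seconds. Residues 1–468 are dispensable for that recruitment. This doesn't establish direct binding, or that the C-terminus clusters by itself.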